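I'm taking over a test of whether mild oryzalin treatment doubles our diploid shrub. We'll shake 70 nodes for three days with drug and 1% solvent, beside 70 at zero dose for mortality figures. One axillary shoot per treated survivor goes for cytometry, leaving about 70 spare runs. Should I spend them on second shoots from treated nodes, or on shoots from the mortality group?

As written, the outcome I care about gets measured only where agent and handling occur together. Whatever brings an agent to its target can have effects too, and these end up under the agent's name. In rodent malaria parasites, the protein used to hold candidate gene activators on DNA can turn the reporter on by itself, flattering useless candidates.

My equivalent is the shaken solvent. Second shoots might turn up more tetraploids, but couldn't tell me what made them, and I might recommend a dose that does nothing.

So the mortality group gets the runs. Shaking in solvent can give tetraploids and mixoploids with no antimitotic, even in axillary shoots from diploids. That's known in only one species, so I need our own rate. I'll match solvent and subculturing, sample one shoot per survivor, and tally tetraploids and mixoploids separately. Oryzalin's effect will be treated minus control yield, per starting node and per survivor, with confidence intervals.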